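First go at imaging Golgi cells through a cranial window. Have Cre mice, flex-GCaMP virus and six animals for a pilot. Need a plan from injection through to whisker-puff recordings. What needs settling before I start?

Settle first whether your Cre line is selective for Golgi cells. GlyT2-Cre labels most of them but also Lugaro cells, while broad GABAergic lines add Purkinje cells and molecular layer interneurons. I'd inject two mice, check one histologically at three weeks, then do the other four.

Target Crus I/II, ipsilateral to the puff. With AAV1 or AAV9, start around 2–5 × 10¹² vg/ml, injecting 100–150 nl over five minutes at each of three sites, 250–350 µm deep. Fit a 3 mm window and headplate in the same surgery, with approved analgesia, keeping clear of the transverse sinus.

After a week's recovery, habituate to head fixation over five days, and image during weeks three to six. Use 920 nm, about 30 Hz and 30–60 mW. Look for large, sparse somata below the Purkinje layer, roughly 200–350 µm down. Filled nuclei suggest overexpression, so dilute for the remaining mice. Stellate and basket cells near a strong AAV injection can die within two weeks. That may not apply to Golgi cells with your virus, so take stacks every three days from about day 4 in the first pair, and move recordings earlier if axons bead or cells vanish.

Begin with 50 puffs per field, each 30–50 ms at about 10–20 psi, spaced randomly 8–15 seconds apart. Record the valve trigger and frame clock together, and measure the air's arrival delay. Interleave puffs aimed away to control for sound, and film the face, since movement also drives Golgi cells. If responses are scarce, try other fields before changing the stimulus, because whisker input is patchy.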